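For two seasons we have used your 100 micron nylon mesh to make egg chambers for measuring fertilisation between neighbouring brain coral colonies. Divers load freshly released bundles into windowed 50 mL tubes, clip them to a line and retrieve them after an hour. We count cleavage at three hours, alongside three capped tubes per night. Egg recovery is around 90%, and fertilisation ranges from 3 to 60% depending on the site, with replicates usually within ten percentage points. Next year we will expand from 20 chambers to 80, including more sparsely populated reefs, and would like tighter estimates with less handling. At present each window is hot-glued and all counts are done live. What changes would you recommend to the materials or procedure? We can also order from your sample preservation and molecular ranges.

Keep the 100 micron mesh, as your recovery and repeatability are good. The biggest handling gain will come from fixing samples for later counting.

1. Fix at three hours in 4% buffered formaldehyde in seawater, then photograph and score about 200 eggs per chamber. Compare live and fixed counts first, because embryos can fragment.
2. Clamp the mesh under bored-out screw caps for quicker assembly. Keep the window area unchanged and test alongside the old design.
3. Spread the extra chambers across more colonies, with three each and a capped control per mother. Sample controls again at six hours, as selfing can be delayed.
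4. Test paternity on sparse reefs, including mothers as candidate fathers. In some brain corals, a few percent fertilisation can be entirely selfing despite negative controls. Rear some embryos for 36 hours and preserve them and adult tissue in 95% ethanol, as formaldehyde damages DNA. Without genotypes, report counts as upper limits on crossing.

Soak new chambers in seawater for several days and number them before diving.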